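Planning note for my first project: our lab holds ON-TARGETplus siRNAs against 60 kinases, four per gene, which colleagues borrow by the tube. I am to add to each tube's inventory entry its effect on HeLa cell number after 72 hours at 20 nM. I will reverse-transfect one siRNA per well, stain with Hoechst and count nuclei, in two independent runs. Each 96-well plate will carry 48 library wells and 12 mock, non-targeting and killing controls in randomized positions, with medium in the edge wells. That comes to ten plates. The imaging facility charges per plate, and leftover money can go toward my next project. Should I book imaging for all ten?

Sixty kinases with four siRNAs each gives me 240 tubes. At 48 per plate, that is five plates per run and ten for two runs. The 48 library wells and 12 controls exactly fill the 60 inner wells, so the layout works.

Could I save money by pooling? Pooling each gene's four siRNAs makes sense when the aim is to find genes, but colleagues borrow individual tubes, and each entry needs its own value. A pool cannot supply that. Dropping the second run would halve the bill, but with one well per siRNA I could not then tell a failed well from a real effect. Repeating only the apparent hits would leave the entries showing no effect unconfirmed, and those matter to borrowers too.

Off-target toxicity is the usual worry with single siRNAs, and the chemical modification reduces seed effects without abolishing them. That would matter if I were claiming that a kinase is required for growth. I am only recording what each reagent does to HeLa cell number at 20 nM after 72 hours, and an off-target loss of cells is a real part of that. For the same reason, I do not need knockdown measurements or rescue experiments for the entries to be correct.

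The technical risks are covered too. The killing controls will reveal poor transfection, while mock and non-targeting wells give each plate its own baseline. Medium in the edge wells limits evaporation, and randomized positions guard against positional bias. Counting Hoechst-stained nuclei measures nearly exactly what I have been asked to report. Two runs will not resolve small differences, but they are adequate for an inventory annotation.

I see little risk that any of these plates is wasted, whereas cutting some would weaken the record I am meant to produce. I will book all ten and run the experiment as planned.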